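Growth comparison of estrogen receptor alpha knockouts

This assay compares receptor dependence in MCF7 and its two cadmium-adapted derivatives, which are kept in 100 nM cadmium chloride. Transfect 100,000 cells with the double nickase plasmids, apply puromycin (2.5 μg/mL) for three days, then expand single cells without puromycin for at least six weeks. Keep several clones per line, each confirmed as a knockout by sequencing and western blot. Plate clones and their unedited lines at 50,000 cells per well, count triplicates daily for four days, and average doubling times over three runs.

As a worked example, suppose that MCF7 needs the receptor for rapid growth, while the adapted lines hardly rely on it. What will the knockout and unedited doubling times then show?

Single-cell knockout cloning works best when losing the gene leaves cells able to proliferate. Here the receptor supports growth in MCF7, so cloning could discard the most impaired knockouts and favor those that compensate. The question is whether that filter is strong enough to erase the difference.

Producing a million cells from one takes about twenty doublings. Six weeks allows this at a doubling time of roughly 50 hours, compared with roughly 25 to 35 hours for ordinary MCF7, and longer expansion admits slower clones. Substantially slowed knockouts can therefore be recovered. Erasing the contrast would require several independent, confirmed knockouts to regain nearly normal growth. Partial compensation is plausible over this period, but full adaptation of MCF7 to lost estrogen signaling generally takes months, and the premise is that the receptor is needed for rapid growth rather than survival.

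Comparing clones with uncloned populations also assumes that cloning itself changes growth little. MCF7 is heterogeneous, so individual clones will differ, but averaging several should leave a marked slowdown visible. The adapted knockouts undergo the same handling, which helps reveal any general cloning penalty.

The MCF7 knockouts should thus show clearly longer doubling times than unedited MCF7, while knockouts of the two cadmium-adapted lines should remain close to their own unedited lines. The knockout-to-unedited ratio will be well above one for MCF7 and near one for the derivatives, correctly indicating reduced dependence, although the MCF7 ratio may understate the immediate effect of receptor loss.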